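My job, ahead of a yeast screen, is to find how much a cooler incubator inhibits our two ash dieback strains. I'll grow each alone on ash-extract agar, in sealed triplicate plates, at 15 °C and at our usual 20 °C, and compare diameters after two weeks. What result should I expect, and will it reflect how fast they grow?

Drying should be negligible with the plates sealed. I do hesitate over reading an endpoint size as a rate, because slow growth and growth cut short by death can leave identical outlines. Beside certain yeasts, this fungus spreads and ends up dead, possibly through lysis, and its diameter gives no warning.

That ambiguity needs something capable of killing. These plates hold no antagonist, and 15 °C is comfortably within the fungus's growing range. A smaller colony will simply be a slower one.

I expect living, somewhat narrower colonies in the cooler incubator, by an amount that may differ between strains. I'll measure two perpendicular diameters, subtract the plug, and report each strain's average daily growth at each temperature.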